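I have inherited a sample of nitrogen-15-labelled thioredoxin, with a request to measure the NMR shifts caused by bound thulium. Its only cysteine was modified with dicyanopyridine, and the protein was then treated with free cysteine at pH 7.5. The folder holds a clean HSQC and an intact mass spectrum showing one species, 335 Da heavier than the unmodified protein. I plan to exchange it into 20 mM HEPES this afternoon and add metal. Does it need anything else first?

Such a mass builds up in stages: dicyanopyridine contributes 127 Da, and each cysteine condensing onto a nitrile contributes 104 Da. With dilute cysteine or little salt, the reaction can stall at +127 or +231 Da even overnight. Either mass would send me back for 30 minutes in 0.5 M cysteine with 300 mM NaCl.

My sample is at +335 Da, however, so both nitriles have reacted and the binding site is finished. Low salt is fine from here. I will exchange the buffer and titrate in thulium as planned.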